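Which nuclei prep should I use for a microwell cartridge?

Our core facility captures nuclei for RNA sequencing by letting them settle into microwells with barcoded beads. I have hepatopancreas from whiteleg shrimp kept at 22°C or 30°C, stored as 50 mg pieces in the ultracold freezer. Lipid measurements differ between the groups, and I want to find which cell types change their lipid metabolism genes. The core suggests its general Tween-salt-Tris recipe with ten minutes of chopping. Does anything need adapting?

Nuclei from frozen shrimp hepatopancreas are already being released as the tissue thaws in buffer, whichever instrument captures them later. Tween is meant to open cells, but here it reaches exposed nuclei and can leave nothing worth loading. Adding enzyme inhibitors is unlikely to help. So drop the Tween, skip any lysis wait, and cut disruption to about two minutes.

Begin with a stock of 10 mM Tris-HCl at pH 7.5, 146 mM NaCl, 1 mM CaCl₂ and 21 mM MgCl₂. For chopping, add 1.86 mL nuclease-free water and 20 µL of 2% BSA to 2 mL of stock. For washing, make half-strength stock with water and bring it to 40 U/mL RNase inhibitor.

Carry a piece to the bench on dry ice and put it straight into 1 mL of chopping buffer on ice. Mince with spring scissors for one minute. Pipette up and down for half a minute with a P1000, followed by half a minute with a P200.

Filter at 40 µm and again at 20 µm, since debris can settle over wells and obstruct the cartridge. Rinse the dish and both filters with 1 mL of chopping buffer, then add 3 mL of washing buffer. Centrifuge at 4°C for five minutes at 500 g. Resuspend in 20 µL of washing buffer per starting milligram, which is 1 mL for your pieces. Count and dilute to the core's loading concentration.

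This advice rests on qualitative experience with droplet preparations, and the amounts are not proven optima, so look at stained nuclei from an expendable piece first. You want unbroken, smooth rims against a fairly clean background. If they are swollen, compare against buffers with full-strength salts. If they are torn or blebbed, handle them more gently. Scarce nuclei may have been destroyed, so only chop harder when you can see them still inside cells or clumps.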